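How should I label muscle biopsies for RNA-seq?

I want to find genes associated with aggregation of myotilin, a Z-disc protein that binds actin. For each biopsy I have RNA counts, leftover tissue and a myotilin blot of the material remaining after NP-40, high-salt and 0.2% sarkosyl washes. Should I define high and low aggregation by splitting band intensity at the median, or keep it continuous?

Either choice could give you a gene list with the signs reversed. Your washes leave actin in the pellet, so the band may mainly represent normally anchored myotilin. A biopsy that loses much of this pool while gaining a little aggregate would be labeled "low".

Get new labels from a stringent pellet. Working cold, extract in 0.5% Triton, wash in 1.6 M sucrose, digest for 16 hours with DNase I in 1 M NaCl plus magnesium and calcium, and finish with two 0.5% sarkosyl washes. Collect pellets after the lysis stage at 130,000 × g for 45 minutes.

Most importantly, tune this on pilot muscle until actin is undetectable while a known aggregate survives. Check both, because mild washes retain aggregates too, and harsh ones can remove them.

Use stringent intensity in your expression model, or blinded present/absent calls if bands are faint. Support for the reversal comes from a different protein, so blot total, mild and stringent fractions together to see whether your original labels were misleading.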